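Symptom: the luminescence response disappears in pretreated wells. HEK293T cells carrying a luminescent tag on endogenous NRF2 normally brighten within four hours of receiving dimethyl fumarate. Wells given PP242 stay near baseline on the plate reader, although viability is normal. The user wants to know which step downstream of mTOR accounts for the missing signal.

Repeat the plate with Torin1, dosed to suppress phospho-S6K and phospho-4E-BP1 as strongly as PP242 does in companion lysates. Include vehicle, rapamycin and starvation, each with and without fumarate, and test each background-corrected, cell-normalized increase against vehicle's. If PP242 alone removes the response, it is probably acting on something besides mTOR. This can happen in HEK293T cells, where NRF2, though short-lived, can accumulate with mTORC1 inhibited. Pursue downstream steps only if Torin1 agrees and genetics confirms it. Reports are few and conflicting, so check in your tagged line.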